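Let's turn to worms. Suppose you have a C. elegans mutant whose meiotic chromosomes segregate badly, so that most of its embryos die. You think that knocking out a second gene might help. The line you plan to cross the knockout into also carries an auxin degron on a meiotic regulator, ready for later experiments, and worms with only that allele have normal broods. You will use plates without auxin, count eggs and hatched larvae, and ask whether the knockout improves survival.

It is tempting to hold the new hatching rate up against the familiar figure for the mutant. But count the genetic differences. You have added a knockout, and you have added a tag.

Here is why I count the tag. In budding yeast meiosis, an uninduced degron leaves cells with about a tenth of their Ndt80, even when TIR1 is absent. Otherwise normal cells carry on much as before. Yet spo13Δ cells, which ought to divide once, divide twice about half the time. So those normal broods cannot tell you what the tag does in a mutant. Nobody has established how often other tagged proteins act this way, which is why we check in our worms.

First, and most important, make four lines: the original mutant with and without the tag, and the double mutant with and without the tag. Could you get away with just the two tagged lines? Only for a claim about that background. Sharing a tag does not remove its influence, and you want to know what the knockout does alone.

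Second, grow all four together without auxin, and divide hatched larvae by eggs laid for mothers of the same age.

Third, measure the regulator in tagged and untagged animals at matched stages, again uninduced. Which antibody? One against the protein itself, since an anti-tag antibody leaves your reference lane blank.

Fourth, if the level is down and the tag contributes to rescue, you can restore the tagged protein to its normal amount. Losing the rescue would point to dosage.

Finally, assign the credit. If the tagged single mutant hatches better than the untagged one, list the tag as a suppressor. If the untagged double mutant is rescued, the knockout works on its own. And if survival improves only when tag and knockout are together, write it up as their joint effect.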